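A blank image might persuade you that a patient's cells have destroyed their copper pump, ATP7A. But antibody staining shows this protein mainly when it is packed into the Golgi compartment. Scatter the same amount around the cell and it fades from view, although a Western blot still finds it.

You could equally write off an enzyme that activates amino acids because it fails the standard isotope exchange assay. That assay needs the reaction to run backwards, which some working enzymes probably barely do. In both cases, the test has a second entrance requirement, and true positives are turned away.

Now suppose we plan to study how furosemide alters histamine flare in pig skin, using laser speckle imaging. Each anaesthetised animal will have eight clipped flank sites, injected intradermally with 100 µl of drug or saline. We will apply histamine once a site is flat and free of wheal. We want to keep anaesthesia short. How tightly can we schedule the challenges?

Look at what starts the clock. We care about blood flow, but we are waiting on a wheal, which requires fluid to leak. Leakage is our Golgi packing, our backward reaction. A flat site might still be flushed, and we would challenge too soon and attribute the extra flare to histamine.

In human forearms, laser Doppler imaging can show flare with neither itch nor wheal. Saline at this volume gives about 3 cm², and 1 mg of furosemide can roughly double it, perhaps through weak nerve activation or direct effects on vessels. Even there, laboratories' results are mixed. For pigs we have only a suspicion, and cannot borrow the numbers.

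So before fixing the timetable, image drug alone and saline alone, at baseline and every minute for ten minutes, continuing if flow remains raised. Either schedule histamine after both have settled, or reserve injection-only sites and scan them at the same delays as the challenged ones.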